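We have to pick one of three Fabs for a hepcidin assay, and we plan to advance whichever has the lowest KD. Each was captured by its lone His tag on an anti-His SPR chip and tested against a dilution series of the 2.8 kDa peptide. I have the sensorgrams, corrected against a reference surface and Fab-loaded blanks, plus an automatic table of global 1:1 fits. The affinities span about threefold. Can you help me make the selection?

Hold off on ranking until you have seen the traces. Binding can appear to strip singly tagged Fab from the surface, an effect absent from hepcidin-free blanks. Because Fab is so much heavier, slight losses distort both rates, and unequal losses could reorder your candidates.

For each Fab, check whether higher concentrations bring drooping plateaus or increasingly negative tails, and rule out hepcidin sticking to the reference. Unaffected candidates can keep their global fits.

Refit affected candidates one phase at a time. Stop association before the droop, fit R = Req × (1 − exp(−kobs × t)), and obtain ka from kobs = ka × C + intercept. Model the decay after injection as R = A × exp(−kd × t) + offset, with the offset unrestricted in sign. Then rank by KD = kd/ka.

Some bias may survive, since this approach has not been independently verified. Choose a winner only if its lead holds when you alter the windows and leave out the highest concentration. Otherwise, rerun all three using biotin capture. Confirm your choice in the antibody format the assay will use.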